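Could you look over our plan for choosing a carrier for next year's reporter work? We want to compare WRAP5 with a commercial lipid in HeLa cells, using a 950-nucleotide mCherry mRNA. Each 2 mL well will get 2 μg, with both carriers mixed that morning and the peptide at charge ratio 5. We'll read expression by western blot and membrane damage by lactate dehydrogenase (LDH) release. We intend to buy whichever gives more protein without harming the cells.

Move the main comparison to 1 μg per well for both carriers. At 2 μg, fresh WRAP5 particles cause about 20% LDH release or more, and 20% is the toxicity cutoff. You could end up rejecting a carrier that is nontoxic at half the dose, where expression may be equal or lower.

If you need more protein, there is a second option. The 2 μg formulation, stored mixed at 4 °C for 30 or 90 days, causes very little release and still expresses. It has not been shown to beat the lower dose, so it must earn its place in your comparison.

1. Use 3 nmol (6.3 μg) of WRAP5 per microgram of mRNA. Dilute the two to equal volumes in 5% glucose, pipette the mRNA into the peptide and wait 30 minutes. Final mRNA concentrations of 5 and 10 μg/mL supply the 1 and 2 μg doses.
2. For the stored option, refrigerate two separate 10 μg/mL batches for 30 days. Reserve the same stocks for fresh mixes, with mRNA at −80 °C and peptide at 4 °C.
3. Seed 220,000 cells per well in six-well plates 24 hours ahead.
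4. Add 200 μL of particles to 1,600 μL of serum-free DMEM on the cells. Serum during uptake lowers expression, so wait four hours before adding 200 μL of fetal bovine serum. Follow the supplier's directions for the lipid.
5. Measure mCherry and LDH 20 hours later. Percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated), with 0.1% Triton for lysis.
6. To judge the stored option, put aged 2 μg, fresh 2 μg and fresh 1 μg on one plate and one blot. If fresh 2 μg is nontoxic, drop aging. Otherwise, accept the aged particles only if both batches are nontoxic and express more than fresh 1 μg.

Unless a higher dose passes that test, base your purchase on the lipid's performance against fresh WRAP5 at 1 μg.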